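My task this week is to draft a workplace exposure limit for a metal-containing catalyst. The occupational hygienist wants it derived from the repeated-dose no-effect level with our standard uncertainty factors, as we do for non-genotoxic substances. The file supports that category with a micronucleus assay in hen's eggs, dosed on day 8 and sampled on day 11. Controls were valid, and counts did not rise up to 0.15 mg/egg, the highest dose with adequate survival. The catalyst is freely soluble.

Before doing any arithmetic, I have to trust the category, because genotoxicity could change how the whole limit is derived. I can't trust it yet. Embryo deaths stopped this assay below 1 mg/egg, where a genotoxin can be lethal before it measurably raises micronuclei. Potassium dichromate often slips through on day 8 for this reason.

I will mark the exposure limit as provisional and request the following work.

1. The laboratory should establish a new maximum dose for a single day-9 application, exploring above 1.5 mg/egg. At least 40% of embryos must remain viable, within solubility and the 100 mg/egg cap. I will insist on this above everything else. An extra day may allow from about double to ten times the dose, and copying the old doses would leave that room unused.
2. The main experiment needs three or more doses reaching that maximum, solvent and positive controls, and up to 18 eggs wherever deaths are expected. If I am offered three daily applications instead, I will decline, since they bring no established gain in detection.
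3. Blood should again be drawn on day 11, with six viable eggs per group and 1,000 erythrocytes read per egg.
4. Counts should be averaged after transforming each x to √x + √(x+1). I will reject the run if the solvent mean is more than two standard deviations above its historical mean, or the positive control is more than two below its own.
5. A signal is either a mean more than four standard deviations above the historical solvent mean or a one-sided umbrella Williams result of P < 0.05. It counts once it exceeds the historical range and follows dose or repeats.

A positive sends me back to the hygienist to reconsider the derivation. A valid negative supports the planned calculation. Because the day-9 approach has only a short track record, I will also check the result against other genotoxicity information on this metal.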